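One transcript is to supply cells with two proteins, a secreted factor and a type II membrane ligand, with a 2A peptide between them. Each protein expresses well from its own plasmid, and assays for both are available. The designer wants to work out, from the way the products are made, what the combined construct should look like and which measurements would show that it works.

Each measured signal reflects two events, translation and delivery. A shared reading frame links translation of the two proteins, but each must still reach its own destination. Normal secretion therefore cannot prove surface display.

Because 2A leaves about twenty residues on the upstream product, putting the ligand last seems to protect its extracellular C-terminus. However, the ribosome then reaches the ligand after a signal peptide has directed it to the translocon. This may disturb a protein whose N-terminus must stay cytosolic. The explanation is unproven, but display can fall almost to nothing.

Ligand activity depends roughly on the amount displayed multiplied by the potency of each molecule. A remnant may reduce the second term, whereas the downstream position can nearly eliminate the first.

It follows that the default is the ligand with its signal anchor and no stop codon, then 2A, then the secreted factor with its own signal peptide. Evidence beyond 4-1BBL and IL-12 is lacking, so compare both orders with separate plasmids at equal total DNA. At about 48 hours, require both intact-cell staining and a supernatant ELISA signal, then test function.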